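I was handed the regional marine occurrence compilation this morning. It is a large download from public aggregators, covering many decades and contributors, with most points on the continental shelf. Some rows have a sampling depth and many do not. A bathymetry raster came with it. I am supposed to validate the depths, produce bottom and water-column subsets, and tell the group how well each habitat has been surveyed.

My first instinct is to drop any row deeper than its pixel. Guessing a benthic share and assuming symmetric errors would have me predict a loss of about a fifth, but I should budget for half of the rows with depths, chiefly on the shelf. The remainder might be only a few percent benthic. Bottom surveys could dominate this file, their samples lie right on the threshold, and all species from a station fail together. Those explanations are unproven, but so is the idea that a failing row is wrong.

So I need two tests, each with its own line in my report.

The coarse one comes first. I will draw zones at the shelf break, say 500 m, and exclude rows reported deeper than that but located in the shallow zone. That should take a fraction of a percent, though it says nothing about errors inside a zone. Rows without depth get a zone from their coordinates and a marker, and they stay in for richness and coverage.

Then comes the pixel test. With depths positive downward, I take d = sampling depth − seafloor depth and set a tolerance t from the stated depth accuracy. Planktonic means d < −t, benthic means |d| ≤ t, and d > t earns a below-seafloor flag. Flagged rows sit out the habitat split but remain in the file. Coastal rows with no pixel get their own count.

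Findings differ between labs, so I will run a random subset before giving anyone a number.

Afterwards I will map the flags and break them down by contributor, station, decade and zone. Slight overshoots would point to grid resolution, and big or constant ones to metadata. I will also report counts at several values of t, without assuming that a generous one restores most rows, especially as coordinate uncertainty is often missing. Finally, I will trace familiar bottom-living taxa. My labels only describe position, and I could easily make the seabed look less surveyed than it is.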